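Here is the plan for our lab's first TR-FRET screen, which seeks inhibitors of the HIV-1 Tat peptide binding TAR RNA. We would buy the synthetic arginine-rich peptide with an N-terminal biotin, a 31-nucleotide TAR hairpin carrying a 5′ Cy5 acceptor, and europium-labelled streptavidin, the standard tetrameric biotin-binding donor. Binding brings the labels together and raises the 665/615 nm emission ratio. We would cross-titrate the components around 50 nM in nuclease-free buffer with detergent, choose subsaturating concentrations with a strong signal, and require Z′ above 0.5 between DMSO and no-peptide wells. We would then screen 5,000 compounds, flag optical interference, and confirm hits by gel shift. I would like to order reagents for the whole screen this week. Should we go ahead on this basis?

The question I'd start with is whether a well that passes your quality test could also respond to an inhibitor. Fluorescent compounds and quenchers could fake a response, but your interference flags and gel shifts address them. RNA degradation and sticking to plastic are reasonably covered by the buffer. Excess reagent would blunt competition, and you have chosen subsaturating concentrations for that reason.

That last argument assumes one peptide binding one RNA, though. Here each streptavidin can carry up to four peptides. I know that arginine-rich Tat peptides also bind RNA electrostatically, and that TAR can accommodate more than one at sites beyond its bulge. A hairpin could therefore be held by neighbouring peptides, or bridge tetramers into larger clusters. When one contact releases, the others would keep the labels together, so a compound that blocks the real site might barely lower the ratio.

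Would the cross-titration expose that? It might show an odd curve, but choosing a strong signal could equally steer you towards the most clustered mixture. Z′ wouldn't help, since omitting peptide gives a low background whether or not the complex can be displaced. Gel shifts only examine compounds that have already scored. You could have excellent statistics and an almost empty hit list, then wrongly blame the library.

I can't tell from the design that this will happen, and streptavidin formats often work well. With such a cationic peptide, however, I think the risk is substantial, and testing it takes about one plate.

I would buy only pilot quantities this week, including some unbiotinylated Tat peptide. Titrate that competitor into the assay at several peptide-to-streptavidin ratios, down to one peptide or fewer per tetramer, using the addition order and incubation time intended for the compounds. Look for displacement to near background at concentrations reasonably close to those of the binding partners. Place the full order once a condition shows that and keeps Z′ above 0.5 against competitor wells, even if it is dimmer. If none does, switch to directly europium-labelled peptide before screening.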